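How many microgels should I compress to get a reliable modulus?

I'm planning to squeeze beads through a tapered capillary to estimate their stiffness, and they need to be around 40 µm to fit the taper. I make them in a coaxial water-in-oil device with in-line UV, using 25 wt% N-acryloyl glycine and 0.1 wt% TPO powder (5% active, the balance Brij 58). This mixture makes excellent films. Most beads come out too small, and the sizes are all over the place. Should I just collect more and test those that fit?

Fix the bead production before settling on a sample size, since the few that fit may not represent the batch. Your likeliest problem is roughly a hundredfold too much powder.

You are adding 0.095 wt% Brij 58 along with the TPO. This surfactant weakens the interfacial tension that holds a growing drop at the tip, so the oil can draw out a jet that breaks into small, irregular drops. Making a film never tests that behavior. Here is what I would do.

1. Leave the monomer at 25 wt%, because dilute solutions can take minutes to gel instead of seconds. Work near pH 3 and omit calcium, which promotes satellites.

2. Reduce the powder, which is the change that matters most. Run photorheology on successive tenfold reductions and pick the lowest that consistently gels. Otherwise, go straight to 0.001 wt% of the powder as supplied. Mix 10 mg into 10 g of water and include 10 mg of this dispersion in every gram of feed.

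3. Give the drops around 20 minutes of light, and no less than ten times the film gel time. Multiply total flow by time to size the coil. At 3 mL/h, you need 1 mL of illuminated FEP tubing.

4. Adjust for stable dripping. An aqueous flow of 60 µL/h against 2400–3600 µL/h of oil is a reasonable first attempt.

5. Image roughly 100 beads in oil and aim for a diameter coefficient of variation below 10%. Check conversion by FTIR too, since undercuring would distort your modulus. For haze or fragments, increase exposure before initiator. For persistent fines, lower the powder or flow. Joined beads point to coalescence before gelation.

The highest safe loading isn't established, and a dim lamp or heavy oxygen ingress may force you upward, so recheck sizes after any increase. Then compress a pilot set from several batches and use its variance to choose your sample size.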